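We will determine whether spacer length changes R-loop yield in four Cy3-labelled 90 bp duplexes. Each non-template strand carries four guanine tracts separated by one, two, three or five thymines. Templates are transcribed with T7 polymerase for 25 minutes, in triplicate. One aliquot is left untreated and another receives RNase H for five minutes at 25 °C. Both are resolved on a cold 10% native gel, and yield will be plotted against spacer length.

A plot of signal lost to RNase H would probably understate the one-thymine construct most, and could flatten or reverse the trend. Its displaced strand forms a particularly stable G-quadruplex, and the resulting faster-migrating R-loop tends to be both abundant and hard to digest. Subtraction misses whatever share of the lane survives.

We will therefore plot 100 × (faster band + slower band) / total lane signal from untreated aliquots, using direct Cy3 excitation. Each species will also be tabulated for the 25 minute time point.

Three controls will support the assignments for each construct. Substituting 1 mM ITP and 4 mM GMP for GTP should abolish both bands. Substituting 7-deaza-GTP and GMP should abolish the slower alone. Untranscribed DNA, slowly annealed in 100 mM KCl and 40% PEG-200, will mark the quadruplex-only position. Bands at that position, or persisting with ITP, will be excluded pending further evidence.

Protection has not been seen consistently across laboratories. We will assess it separately for our enzyme, with digestion time courses at 25 °C and 37 °C beside the marker.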